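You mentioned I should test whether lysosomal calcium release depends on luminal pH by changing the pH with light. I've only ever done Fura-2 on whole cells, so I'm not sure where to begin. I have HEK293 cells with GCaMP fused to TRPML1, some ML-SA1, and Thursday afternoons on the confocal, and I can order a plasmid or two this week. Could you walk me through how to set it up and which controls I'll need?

I'd raise lysosomal pH with bafilomycin, then use a light-driven proton pump to bring it back down and ask whether the ML-SA1 response changes. Order lysosome-targeted ArchT and, if available, a pump-dead version, with a tag that isn't green. To raise pH without bafilomycin, the option is the chloride pump lyso-NpHR3.0 at 594 nm, once you've confirmed the direction in your cells. Lyso-ChR2 is a poor choice, as it can acidify lysosomes while the V-ATPase is active, conducts calcium and is opened by your GCaMP laser.

Transfect on Tuesday in coated glass-bottom dishes, add 1 to 5 µM all-trans retinal on Wednesday, and keep the cells dark. Spend the first Thursday confirming lysosomal localisation and pH control. Give 100 nM bafilomycin for 30 to 60 minutes, then illuminate ArchT at 561 or 594 nm for one to two minutes, increasing the power until LysoTracker Deep Red returns in expressing cells. Also find an ML-SA1 dose that gives about half the maximal response, trying 2 to 20 µM.

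The next week, image GCaMP at one or two frames per second with minimal 488 nm power, since that also weakly drives ArchT. Switch to calcium-free buffer with 1 mM EGTA just before recording, because some TRPML1 reaches the surface. Record a minute of baseline, illuminate, and add ML-SA1 with the stimulating light still interleaved, as the gradient fades without it. Finish with 2 to 5 µM ionomycin plus excess calcium. GCaMP isn't ratiometric like Fura-2, so express the change over baseline relative to that maximum. Use a fresh dish for each run, with three per condition, and repeat on three days.

Your key comparison is lit versus unlit, with and without bafilomycin. Add illuminated pump-dead or opsin-free cells, light without agonist, and the TRPML inhibitor ML-SI3 at 10 to 20 µM. GCaMP is itself pH-sensitive, so check that light doesn't alter its signal in cells loaded with BAPTA-AM. Either opsin pump also changes lysosomal voltage, which these controls don't separate from pH.

Keep bafilomycin timing constant, since it may also change calcium stores. If the opsin disappoints, comparing bafilomycin with vehicle still gives you a useful first answer.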